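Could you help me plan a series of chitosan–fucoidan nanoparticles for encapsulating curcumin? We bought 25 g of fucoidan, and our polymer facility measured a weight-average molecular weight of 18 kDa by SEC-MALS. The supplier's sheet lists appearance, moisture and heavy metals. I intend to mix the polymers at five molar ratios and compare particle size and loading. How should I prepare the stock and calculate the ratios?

Most people would dialyze the powder and divide its mass concentration by 18,000 g/mol. However, a powder sold as fucoidan can contain none and still give a plausible molecular weight. Dialysis cannot recover an absent polymer, so first confirm fucose and sulfate in this lot as received.

1. Look for the infrared sulfate band at 1210–1260 cm⁻¹. Its absence is a strong warning. Bands at 1000–1100 cm⁻¹ prove little, since mannitol absorbs there too.
2. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose should be a major component per gram of powder.
3. Measure carbon and sulfur by combustion. Estimate sulfates per sugar as 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

If all three support fucoidan, calculate your ratios. If fucose or sulfate is missing, replace the lot. Until you know, record only its lot number and mass concentration, labeled "sold as fucoidan, identity unverified."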